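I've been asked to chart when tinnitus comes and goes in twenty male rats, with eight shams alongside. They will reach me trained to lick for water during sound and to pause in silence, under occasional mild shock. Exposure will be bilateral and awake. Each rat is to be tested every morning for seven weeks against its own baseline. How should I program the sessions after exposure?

I am treating a trained habit as a fixed ruler for nearly fifty sessions. But animals keep learning while they are measured. If an action was held down by a penalty and the penalty stops, the action returns, and any threshold drawn earlier goes out of date.

My first impulse is to switch the shock off, so that a rat hearing a phantom tone isn't punished for licking. Yet the shock is what holds silent licking down in all of them. Without it, the shams would pass their cutoffs too. I would record false onsets, and real remissions would be hidden under the extra licking.

Theory alone can't tell me whether punishment would erase the signal instead. In this assay, a limited schedule lets tinnitus-like licking persist while controls stay low, although some apparent recoveries could still be relearning.

So I will carry the final training schedule straight through, shams included. Each rat keeps the weakest one-second shock that gets it off the spout, usually 0.25–0.75 mA. No shock comes in the first two seconds of silence, and at most half of silent licks earn one, up to two per preceding band and ten a session. I'll take cutoffs from four stable sessions on those settings, and change neither current nor schedule afterward.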